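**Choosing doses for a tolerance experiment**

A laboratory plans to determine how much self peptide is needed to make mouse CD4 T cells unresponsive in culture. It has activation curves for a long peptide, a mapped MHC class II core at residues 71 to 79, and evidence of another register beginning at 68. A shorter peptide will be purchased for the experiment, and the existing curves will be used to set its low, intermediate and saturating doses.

Those doses transfer only if shortening preserves activity. Begin the peptide at residue 67, four before the core, and keep that flank native despite the overlapping register. Starting at 69 retains the canonical backbone contacts but can reduce potency severalfold, making an intended intermediate dose a weak one. Glycine spacers may compensate only partly, and removing the overlap may gain nothing. Because this default rests on few epitopes, titrate the new peptide beside its parent, confirming the same half-maximal dose and plateau in repeated experiments before fixing the tolerance doses.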